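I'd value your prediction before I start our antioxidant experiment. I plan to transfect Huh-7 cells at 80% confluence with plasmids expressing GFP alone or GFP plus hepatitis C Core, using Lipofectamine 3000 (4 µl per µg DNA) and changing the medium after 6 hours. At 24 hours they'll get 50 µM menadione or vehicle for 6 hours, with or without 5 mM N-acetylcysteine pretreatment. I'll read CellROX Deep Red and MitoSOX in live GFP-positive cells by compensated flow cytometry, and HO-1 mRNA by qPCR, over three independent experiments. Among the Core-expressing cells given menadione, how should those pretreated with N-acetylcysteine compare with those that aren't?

Menadione redox cycles to produce superoxide and then hydrogen peroxide, and it also consumes glutathione. Six hours at 50 µM should therefore raise both dye signals and induce HO-1 through Nrf2, on top of any stress from Core. N-acetylcysteine supplies cysteine for glutathione synthesis and, if it remains in the medium, can also react directly with menadione. Both actions should lessen the stress.

I do wonder about the transfection, since lipid and DNA can stress cells themselves. To change this comparison, though, that stress would have to differ between the arms or be large enough to saturate the readouts. Both arms receive the same Core plasmid and reagent, the complexes come off 18 hours before menadione goes on, and this dose should be a much stronger oxidant challenge than whatever lingers. Your vehicle wells will show that shared baseline, so it doesn't alter my prediction.

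The size of the effect may vary by readout. Extra glutathione helps more with clearing peroxide than superoxide, so MitoSOX may move less than CellROX. HO-1 will reflect the whole well unless you sort, but should move in the same direction.

I expect the pretreated Core cells to show lower CellROX Deep Red, lower MitoSOX and less HO-1 mRNA than those given menadione alone, shifting towards the vehicle values without necessarily reaching them.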